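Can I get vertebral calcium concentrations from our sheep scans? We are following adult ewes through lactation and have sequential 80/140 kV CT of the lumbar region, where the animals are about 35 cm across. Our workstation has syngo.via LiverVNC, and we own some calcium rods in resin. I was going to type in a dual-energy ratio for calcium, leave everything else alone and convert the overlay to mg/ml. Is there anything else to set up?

Your images come from two spectra, each hardened by its passage through the ewe, so the ratio depends on body size. LiverVNC compensates by treating your entry as a head-sized iodine value. Calcium shifts less than iodine and gets overcorrected. Expect concentrations about a fifth low, with bone lingering in the virtual non-contrast (VNC) image. Entering a sheep-sized ratio alone counts size twice.

**Turn off the iodine beam-hardening correction and use a size-matched ratio.** Scan your rods in a 35 cm phantom with the ewes' protocol, plot 80 kV HU against 140 kV HU, and enter the slope. Choose basis materials matching the background (fat and resin for the rods), then calibrate enhancement against concentration. Every rod's VNC value should match plain resin. Values climbing with concentration mean the ratio is too high.

Measure a second diameter too, since the evidence comes from one scanner and software version. The ratio can rise with size in sequential scans yet fall with a split filter, where the default correction can saturate calcium black or white.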